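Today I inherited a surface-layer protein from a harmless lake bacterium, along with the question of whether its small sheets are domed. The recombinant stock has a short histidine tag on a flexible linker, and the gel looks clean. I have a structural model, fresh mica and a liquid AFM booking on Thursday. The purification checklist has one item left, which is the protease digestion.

Ordinarily I would cleave the tag and rescue poor adsorption with magnesium and more protein, but direct adhesion could flatten the domes. I will keep the tag as a flexible tether and deposit 50–100 ng at pH 6.5 without divalent cations, so that partly charged histidines grip the negative mica. Then I will profile isolated patches, checking that they stand slightly taller than the model. This idea comes from another protein family, so I will test any doming with a second linker before trusting it.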